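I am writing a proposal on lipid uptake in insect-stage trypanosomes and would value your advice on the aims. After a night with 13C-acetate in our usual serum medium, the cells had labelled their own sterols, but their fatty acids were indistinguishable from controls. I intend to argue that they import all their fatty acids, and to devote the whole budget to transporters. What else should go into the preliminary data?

A large pool dilutes incoming label. Fatty acids are five to ten times more plentiful than sterols, so equal acetate incorporation could disappear into natural 13C background. Before claiming exclusive import, feed [1-14C]acetate, which has negligible background. Extract and transesterify the lipids, separate the classes by thin-layer chromatography, and divide each band's dpm by the medium's dpm per nmol of total acetate. Normalise to time and cell number. Substantial fatty acid counts would overturn your premise. Dilution remains unproven, so call the existing result below detection and check it with delipidated serum.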